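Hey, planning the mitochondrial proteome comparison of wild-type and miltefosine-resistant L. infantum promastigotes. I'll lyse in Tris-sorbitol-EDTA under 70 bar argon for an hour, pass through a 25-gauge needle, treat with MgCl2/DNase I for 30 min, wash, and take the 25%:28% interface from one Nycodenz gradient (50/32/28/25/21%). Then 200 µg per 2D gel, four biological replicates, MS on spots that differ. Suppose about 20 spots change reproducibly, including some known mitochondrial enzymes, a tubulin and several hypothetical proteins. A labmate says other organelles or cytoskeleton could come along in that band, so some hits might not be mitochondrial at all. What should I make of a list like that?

Let's ask what reaches that interface. A single gradient selects by density, and fragments of the Leishmania mitochondrion can overlap with ER, glycosomes and other membranes. We also have an abundant microtubule corset attached to the plasma membrane, and a flagellar basal body physically tethered to the kinetoplast. DNase and washing won't reliably remove these.

Would there be enough to matter? With 200 µg loaded, a contaminant making up just 0.1% gives roughly 200 ng, enough for a spot and an MS identification. The tubulin is most likely just such a passenger. Replication won't exclude it, because resistant cells with altered membranes may break and band differently every time.

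So your labmate is right, and we should call these differences in a mitochondria-enriched fraction. The known enzymes are credible mitochondrial hits, the tubulin is probably cytoskeletal, and the hypothetical proteins remain unassigned. We'd blot whole lysate and fraction from both lines for mitochondrial HSP60, BiP, a glycosomal marker and tubulin, to check enrichment and comparable recovery. Then we'd prioritise the unknowns by targeting predictions and trypanosome orthologue locations, confirm location by tagging, and check abundance in whole cells before linking any to resistance.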